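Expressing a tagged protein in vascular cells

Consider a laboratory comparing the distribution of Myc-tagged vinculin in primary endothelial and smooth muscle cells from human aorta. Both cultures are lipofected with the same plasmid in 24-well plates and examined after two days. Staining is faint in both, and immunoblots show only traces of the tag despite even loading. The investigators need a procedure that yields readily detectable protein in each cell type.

Such faint signals probably arise because cells treat cytosolic plasmid as a sign of infection. The cGAS–STING sensor pathway activates TBK1 and IKKε, and the resulting interferon response represses the transgene. Larger DNA doses are consequently an unreliable remedy. Temporary kinase inhibition with MRT67307 increases endothelial expression around four- to fivefold, even in complete growth medium.

Plate endothelial cells at 20,000–23,000 per cm², about 40,000 per well, for 80–90% confluence the following day. Only 2.5 µg DNA per million cells is needed. For each well, dilute 100 ng plasmid and 0.2 µL P3000 in 50 µL Opti-MEM, mix with a second 50 µL containing 0.75 µL Lipofectamine 3000, and stand for 10 minutes. Bring the culture to 5 µM MRT67307 immediately before applying the mixture.

Rinse away the complexes by 4 hours, sooner if stress appears, since prolonged contact is toxic regardless of inhibitor. **The replacement medium must also contain 5 µM MRT67307**, as treatment ending here is ineffective. Wash into inhibitor-free medium near 24 hours, beyond which the drug adds nothing, and assay near 48 hours.

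Smooth muscle cells are plated at 15,000 per cm², receive 100–200 ng DNA, and keep their complexes overnight. They respond to either MRT67307 or BX795 at 2–5 µM. In endothelium, BX795 is erratic alone and counterproductive in combination.

With each new donor, test zero to 5 µM inhibitor at the starting DNA dose and twice that dose, selecting the lowest adequate combination that leaves cells healthy. Match DNA and inhibitor in empty-vector controls, and verify normal localization and response to a known stimulus.

Because the evidence rests largely on bulk blots, confirm the gain against an inhibitor-free transfection, score positive cells, and measure viability. Both plasmid and drug disturb innate signaling, so work on inflammation, autophagy, or metabolism requires demonstrated recovery or a different technique.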